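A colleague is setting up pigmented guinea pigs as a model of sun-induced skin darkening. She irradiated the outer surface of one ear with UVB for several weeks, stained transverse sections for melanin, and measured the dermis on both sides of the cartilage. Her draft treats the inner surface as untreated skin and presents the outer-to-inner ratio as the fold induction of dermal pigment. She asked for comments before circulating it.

The inner surface may have changed too. In C57BL/6J mouse ears, repeated UVB can lower dermal melanin on the shaded side while the total stays near normal, so such ratios exaggerate induction. That evidence comes from one laboratory, and guinea pigs need their own check. She should process matched, sham-irradiated animals alongside hers and measure dermal melanin area per millimeter of ear. She should then divide the outer, inner and summed values by their sham counterparts. Until then, her ratio establishes only an asymmetry between the surfaces.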